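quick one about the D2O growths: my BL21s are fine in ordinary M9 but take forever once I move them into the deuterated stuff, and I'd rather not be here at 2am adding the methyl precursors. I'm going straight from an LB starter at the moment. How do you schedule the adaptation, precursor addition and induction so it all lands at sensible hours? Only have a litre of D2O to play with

I'd adapt in steps over two days, then add precursors in the afternoon of day three and express overnight. Going straight from LB changes both nutrients and solvent at once, which probably explains the lag. Even adapted cells take about two hours or more to double.

On day one, start LB from a fresh colony at 9am, then seed ordinary M9 in the late afternoon for overnight growth at 37 °C. At 9am on day two, inoculate 10 mL of 70% D2O M9 at an OD600 of 0.15. Around 5pm, spin down enough cells to start 75 mL of fully deuterated M9 at 0.05 to 0.1, and grow overnight at 30 °C, aiming for 1 to 1.5 by morning.

At 8am on day three, add that to about 875 mL of prewarmed deuterated medium and grow at 37 °C. Starting near 0.1, you should reach 0.7 between 2pm and 5pm. For ILV labelling, add 60 mg/L ketobutyrate and 120 mg/L ketoisovalerate, cool to your usual expression temperature, and induce an hour later with 0.5 mM IPTG. About 16 hours at 20 to 25 °C gives a morning harvest. That leaves roughly 40 mL of D2O for dissolving additives.

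Take two or three morning readings to predict when you'll get there. If growth is slow, adding precursors at 0.5 costs only some yield. If it's hopelessly late, hold off on them, drop to about 16 °C overnight and rewarm in the morning. Should the starter stall, keep the main medium untouched and repeat with 30%, 70% and 100% steps in a few mL each.

Filter the medium instead of autoclaving it, use dry flasks, and use deuterated glucose from the 75 mL starter onwards. With only a litre, I'd run the first attempt at half scale if your yield allows, so you get a second go.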